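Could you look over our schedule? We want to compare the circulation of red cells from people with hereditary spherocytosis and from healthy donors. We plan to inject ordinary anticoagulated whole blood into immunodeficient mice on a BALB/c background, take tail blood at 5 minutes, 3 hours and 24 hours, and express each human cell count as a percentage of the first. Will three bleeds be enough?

Add early bleeds before you commit. In NSG mice receiving unwashed, leukocyte-enriched human blood, red cell frequencies can increase for 2–4 hours, giving apparent survival above 100%. Your product and strain differ, so treat that as a possibility to check.

Sample 3–5 mice at 2, 5, 30, 120 and 240 minutes, and look outside the single-cell gate as well as inside it. Should counts climb after 5 minutes, fit no half-life from that bleed. A fluorescent mouse red cell tracer and a second bleeding site will help you tell returning cells from a sampling artifact.

Whatever the shape, dividing by the first count erases earlier loss, which could be part of the difference between your donors. Give equal red cell doses, show raw frequencies, and call the normalized values relative survival.

If the pilot rises, try leukoreduced packed cells first, since they decline without rebound in NSG mice. If it only falls, keep your whole blood and, because early loss matters here, fix the baseline at 2 minutes.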